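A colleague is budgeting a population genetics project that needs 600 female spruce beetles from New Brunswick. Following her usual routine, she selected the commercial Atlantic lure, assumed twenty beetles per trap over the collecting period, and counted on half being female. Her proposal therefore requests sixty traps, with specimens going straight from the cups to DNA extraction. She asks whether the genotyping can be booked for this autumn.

Switch the bait to MCOL, seudenol and spruce terpenes, with no frontalin, before booking anything. The schedule depends mostly on catch per trap, and the frontalin-based Atlantic product poorly reflects what eastern beetles release. Matching their own pheromone can raise the yield from about fourfold to around tenfold.

Next, redo the budget as traps = females required / (spruce beetles per trap × female fraction). Expect only about a quarter to be female. Her assumed yield would then require 600 / (20 × 0.25) = 120 traps, whereas a provisional fourfold gain brings that down to 30. She should add spares, since yields vary considerably.

Specimens also need identifying before extraction. Eastern larch beetle can form a sizeable share of the catch and would contaminate the genetic dataset.

Support for the blend covers few places and seasons. She can verify it early in the flight by randomizing it alongside the Atlantic lure within blocks, using the same terpenes. Including the new blend plus frontalin would test whether dropping that component matters. She should confirm the booking once counts of identified females support it.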